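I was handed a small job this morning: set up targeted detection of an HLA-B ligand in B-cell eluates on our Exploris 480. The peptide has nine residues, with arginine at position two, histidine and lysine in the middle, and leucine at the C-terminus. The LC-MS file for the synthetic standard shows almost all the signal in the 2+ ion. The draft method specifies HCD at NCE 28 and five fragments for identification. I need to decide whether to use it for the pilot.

Before accepting 28, I should ask whether this ion is likely to fall apart unusually easily. That happens when the charge is greater than the number of arginines, lysines and histidines, probably because an unheld proton helps cut the backbone. A short 3+ ion in that condition can do best in the mid-teens, even when judged by its fifth strongest fragment.

Here I count three basic residues against two charges, so there is no excess proton. The terminal leucine does not change that, because basic residues count wherever they sit. The ordinary starting range of 26 to 30 applies, and halving the energy would probably just leave me with weak fragments.

I will keep 28, record the standard's reference spectrum at that setting, and pick five strong fragments at least three residues long, avoiding precursor-derived peaks. Then I will run the pilot. The count cannot promise that 28 is the exact optimum, so an energy sweep remains worthwhile if we later need more sensitivity. For today, the draft goes ahead as written.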